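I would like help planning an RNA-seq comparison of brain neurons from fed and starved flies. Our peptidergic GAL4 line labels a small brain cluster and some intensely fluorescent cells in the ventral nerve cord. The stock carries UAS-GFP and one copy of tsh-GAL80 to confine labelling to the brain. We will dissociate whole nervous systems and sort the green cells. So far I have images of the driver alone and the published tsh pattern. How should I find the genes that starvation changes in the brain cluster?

First, image whole nervous systems from the exact sorting stock, both fed and starved, beside siblings without GAL80. Your gene list will describe whatever is green. GAL80 must bind enough GAL4 to repress it, so those intense cord cells may stay labelled even within the published tsh domain. Starvation could also alter driver strength, changing the mixture of sorted cells and mimicking gene regulation.

1. Identify the cord cells with an independent marker, such as an antibody to their peptide. Examine their fibres too, and use settings that reveal dim GFP.
2. If they persist, try a second GAL80 copy or a GAL80 specific to them, and repeat the imaging. For sorting, simply dissecting away the cord also removes their cell bodies.
3. Once only the intended cells enter the sample, collect at least three independent pools per condition, balancing conditions across sorting days.
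4. Test the counts with a negative binomial model containing day and feeding state, and control the false discovery rate.

If cord cells remain in the sample, report the changes as belonging to a mixed population.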